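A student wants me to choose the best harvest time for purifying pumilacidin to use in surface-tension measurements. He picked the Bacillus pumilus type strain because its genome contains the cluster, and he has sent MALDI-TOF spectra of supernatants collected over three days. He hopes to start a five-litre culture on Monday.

Harvest time matters only if this strain makes the compound, and the type strain may yield none despite its genes. His strongest supernatant peaks could well be bacillibactin, since pumilacidin mostly stays cell-bound. Before he scales up, I will have him extract cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, treating a known producer identically. We need the 14 Da series around m/z 1050–1150, backed by fragmentation. If only the control shows it across media and times, he should switch to that strain and time its harvest instead.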